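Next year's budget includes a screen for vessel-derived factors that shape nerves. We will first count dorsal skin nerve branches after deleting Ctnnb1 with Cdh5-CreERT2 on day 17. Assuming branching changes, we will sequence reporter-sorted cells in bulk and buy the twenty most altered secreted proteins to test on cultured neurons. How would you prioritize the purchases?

Settle which cells cause the phenotype before buying anything. Your driver also recombines in the perineurium enclosing skin nerves, so the branching belongs to "Cdh5-expressing cells", and roughly a seventh of your sorted cells will be sheath cells. Your leading candidates could come from them. Profile CD31-positive and CD31-negative labeled cells separately, checking each population for Ctnnb1 expression and deletion. If only endothelium expresses and loses it, order from the endothelial list. If others do too, hold the order until an endothelial driver verified to spare them reproduces the branching.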